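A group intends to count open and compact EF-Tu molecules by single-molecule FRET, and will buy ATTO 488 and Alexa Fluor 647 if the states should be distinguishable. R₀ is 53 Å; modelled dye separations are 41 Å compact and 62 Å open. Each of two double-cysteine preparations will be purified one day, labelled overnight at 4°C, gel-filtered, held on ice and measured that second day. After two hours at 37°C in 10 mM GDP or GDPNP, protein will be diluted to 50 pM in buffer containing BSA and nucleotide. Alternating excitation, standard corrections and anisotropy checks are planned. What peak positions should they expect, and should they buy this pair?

With R₀ at 53 Å, the Förster relation gives an efficiency of about 0.82 at 41 Å and 0.28 at 62 Å. The distances fall on either side of R₀, where sensitivity is good. With around fifty photons per burst, shot noise gives widths of roughly 0.06, far smaller than the gap of 0.54. Linker motion and an error of a few ångströms would shift the peaks without merging them.

Random labelling will produce donor-only and acceptor-only molecules, but alternating excitation sorts those out. The standard corrections cover leakage and unequal detection, and anisotropy will flag restricted dyes. Measuring on the second day limits ageing, BSA reduces surface losses at 50 pM, and nucleotide in the dilution buffer guards against emptying the binding site. Two hours at 37°C with a large nucleotide excess allows ample time for exchange, assuming the usual magnesium-containing buffer.

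The less secure step is equating each nucleotide with one conformation. GDP should favour the open form, but GDPNP is an imperfect GTP mimic, and binding it need not hold free EF-Tu compact in solution. The compact arrangement is stabilised by aminoacyl-tRNA, which is absent here. EF-Tu also binds GDP much more tightly, so trace GDP in the analogue could compete. The GDPNP sample could therefore remain largely near 0.28, or show an intermediate peak if the domains interconvert within a burst. Two similar histograms would then be easy to blame on the dyes, although another pair would not help.

They should buy ATTO 488 and Alexa Fluor 647, expecting about 0.28 for open molecules and 0.82 for compact ones, without assuming that GDPNP will populate the latter. I would add one compact reference, made with GTP, a regenerating system and saturating aminoacyl-tRNA. If that gives the high peak, a low GDPNP peak can be counted as open protein under those conditions. If it does not, they should resolve the labelled protein's activity or dye placement before assigning populations.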